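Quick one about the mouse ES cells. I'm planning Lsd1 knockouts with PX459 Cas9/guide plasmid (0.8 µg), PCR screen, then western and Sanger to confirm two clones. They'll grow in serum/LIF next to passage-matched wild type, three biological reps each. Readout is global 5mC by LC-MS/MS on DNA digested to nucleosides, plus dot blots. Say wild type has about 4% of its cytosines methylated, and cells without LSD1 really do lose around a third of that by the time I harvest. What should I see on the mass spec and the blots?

You should see about 2.7% of cytosines methylated in both knockouts by LC-MS/MS, against 4% in wild type. The dot blots should give roughly two-thirds of the wild-type signal.

That drop is well beyond the usual technical scatter of a few percent of the reading, so three replicates should resolve it. Blots are only semiquantitative, so the difference will look modest and show best across a dilution series with equal DNA loading.

Could off-target cutting mimic it? Both independent clones would need damaging hits in one of the few genes controlling global methylation, which is very unlikely with a well-chosen guide and transient Cas9. Matching drops can reasonably be attributed to LSD1 loss.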